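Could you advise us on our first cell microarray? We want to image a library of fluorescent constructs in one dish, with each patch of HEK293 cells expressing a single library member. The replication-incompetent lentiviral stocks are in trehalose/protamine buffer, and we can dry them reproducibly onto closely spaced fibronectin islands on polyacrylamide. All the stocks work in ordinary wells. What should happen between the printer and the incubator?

Leave out all rinses, both before adding cells and after they attach. On printing day, gently cover the array with cells in complete medium, keep it still at room temperature for half an hour, and transfer it to 37 °C in that medium.

Although washing seems cleaner, it may redistribute vector that would otherwise remain on its island and transduce the cells landing there. Unattached cells cannot colonise the repellent background anyway. This default rests on limited experience with HEK293 cells, so include vector-free islands and count how many of their cells become fluorescent.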